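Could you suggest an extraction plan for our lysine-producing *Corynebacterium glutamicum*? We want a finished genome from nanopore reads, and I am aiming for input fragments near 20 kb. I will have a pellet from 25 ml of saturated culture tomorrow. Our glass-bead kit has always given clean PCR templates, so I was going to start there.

Beads are customary, but can shear DNA to 2–8 kb, while detergents alone release little. Use Zymolyase: although your cells lack its glucan target, its accompanying protease may help open them.

Suspend your pellet in 2 ml containing 30 units of Zymolyase 100T, 5 mM DTT, 250 mM NaCl, 2 mM EDTA, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. Give it 30 minutes at 50°C, then 3 hours at 37°C. Gently phenol-chloroform extract and precipitate with isopropanol. Evidence is limited, so confirm 20 kb on a gel.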